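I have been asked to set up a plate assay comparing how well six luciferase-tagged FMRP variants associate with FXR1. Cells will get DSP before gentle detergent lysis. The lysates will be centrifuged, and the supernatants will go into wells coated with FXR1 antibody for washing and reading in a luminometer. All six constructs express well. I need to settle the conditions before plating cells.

Light comes only from bait that survives the spin. FMRP sits in large RNA-protein assemblies, so ordinary 0.5–1 mM DSP could pellet most of it, and dim wells would masquerade as weak binding. I may need a hundredfold less, which a few halvings cannot reach. I will start at 10 µM for 30 minutes at room temperature and bracket it from 0.5 to 100 µM, keeping the highest dose that leaves FMRP and FXR1 pellet-to-supernatant ratios at untreated levels. That window is unverified for these variants, so I will blot both fractions for each.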